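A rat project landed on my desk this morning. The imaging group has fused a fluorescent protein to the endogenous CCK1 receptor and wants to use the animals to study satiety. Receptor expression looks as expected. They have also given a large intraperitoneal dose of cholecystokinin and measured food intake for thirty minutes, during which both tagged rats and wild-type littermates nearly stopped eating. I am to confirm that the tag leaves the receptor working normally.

The usual check is to give a reliably strong dose and accept matching responses, but a receptor that needs much more hormone can pass that check. Rats that have almost stopped eating have no room to show a difference.

I need the bottom of the dose range. I will titrate a form of cholecystokinin that rats make, in three- to fivefold steps, to find the smallest dose that reliably reduces wild-type intake. Amounts used for other receptors will not transfer. Both genotypes will then get vehicle, that dose, and five times that dose of the same peptide. I will scale intake to individual baselines and test whether the dose effect depends on genotype.

If tagged rats fall short at the lower dose and catch up at the higher, they have lost sensitivity. Failure at both sends me to a potent synthetic agonist and trafficking checks. If littermates ignore the lower dose, I raise it. If everyone still responds maximally, I reduce it before signing anything about the tag.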